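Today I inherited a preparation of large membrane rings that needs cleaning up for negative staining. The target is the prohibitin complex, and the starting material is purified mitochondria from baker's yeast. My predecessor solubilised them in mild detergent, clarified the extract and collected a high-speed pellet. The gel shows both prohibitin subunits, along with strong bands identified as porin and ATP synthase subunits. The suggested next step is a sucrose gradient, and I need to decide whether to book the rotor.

A membrane ring buried under other proteins makes me ask whether something is tying the contaminants together. In Gram-negative bacteria, that can apparently happen when peptidoglycan survives lysozyme treatment of whole cells and holds OmpA-like proteins in large particles. There I would digest the resuspended high-speed pellet with lysozyme and EDTA, then spin it down again.

But this material comes from yeast mitochondria, which have no peptidoglycan. Lysozyme would have no such wall to cut, and I would only be adding another protein and warming my sample. Porin and ATP synthase are abundant in these membranes, so some carryover into a crude pellet is expected.

I will book the rotor and follow the existing plan. I will resuspend the pellet gently in cold detergent buffer, layer it on a sucrose gradient containing the same detergent, and run the fractions on a gel. Then I will pool those richest in both prohibitin subunits, remove the sucrose and make grids. Mass spectrometry will confirm the main bands before I assign any rings to prohibitin.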